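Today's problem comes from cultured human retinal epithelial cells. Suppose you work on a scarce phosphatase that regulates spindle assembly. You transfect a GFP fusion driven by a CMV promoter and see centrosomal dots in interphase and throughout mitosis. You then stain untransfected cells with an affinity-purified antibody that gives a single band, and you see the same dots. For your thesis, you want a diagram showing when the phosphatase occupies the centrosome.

Tag the endogenous gene and film living cells before drawing that diagram. Your two experiments can reach the same wrong answer by different routes. Overexpression can make a brief visitor look permanent. The antibody may also bind a permanent component, because centrosomes are full of coiled-coil proteins, and one of similar size could hide in your single band. Their agreement therefore leaves native timing open.

First, use genome editing to insert mNeonGreen immediately before the stop codon, with no added promoter, and confirm the insertion by genomic PCR.

Second, look at the brightness. A scarce protein will be dim, and you will be tempted to express more. That would restore the original problem. Use two copies of mNeonGreen instead, joined by a flexible linker and encoded with different codons to limit recombination.

Third, add red tubulin, and compare growth and mitotic duration with the parent line. Normal growth alone can conceal a slow mitosis.

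Fourth, collect spinning-disk stacks in low-fluorescence medium with as little light as possible. Start in interphase, and sample often enough to catch a visit lasting only minutes.

Fifth, score appearance and disappearance in each cell. Take nuclear envelope breakdown as zero, and call the event time t, anaphase onset A and cytokinesis C. Because cells divide at different speeds, use t/A before anaphase and (t−A)/(C−A) afterward. Negative values precede envelope breakdown. Report means, standard deviations and cell numbers.

Finally, check that the share of positive cells in an unsynchronized dish roughly matches the share of the cycle occupied.

What if interphase centrosomes are now dark? Favor the healthy knock-in, but write "not detectable," since faint pools can be missed and tags can alter targeting. Evidence for the cross-reaction explanation is thin, so test it by staining depleted cells.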